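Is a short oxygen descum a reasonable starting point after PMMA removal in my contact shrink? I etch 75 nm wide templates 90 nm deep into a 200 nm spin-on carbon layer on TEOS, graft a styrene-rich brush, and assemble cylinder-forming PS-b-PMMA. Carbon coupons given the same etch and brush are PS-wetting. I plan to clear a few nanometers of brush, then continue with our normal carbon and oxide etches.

Yes, go ahead. A thick PS plug is a concern when PS-wetting walls meet a PMMA-wetting floor, as can happen with brushed TEOS. That floor collects its own PMMA layer, with PS stacked above it. Your templates stop 110 nm above the oxide, so the floor is the same PS-wetting carbon as the walls, and that cause is absent.

Time the descum for the brush with your usual overetch, then etch the remaining carbon and the oxide. The expectation of little residue on such floors rests on simulation, and your routine inspection of the transferred holes will check it.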